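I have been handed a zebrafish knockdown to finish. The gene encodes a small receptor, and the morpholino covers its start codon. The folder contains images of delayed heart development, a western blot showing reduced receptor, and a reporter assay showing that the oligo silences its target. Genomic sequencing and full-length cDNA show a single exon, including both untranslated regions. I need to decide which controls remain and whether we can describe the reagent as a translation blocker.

A morpholino chosen from cDNA can also meet pre-mRNA, so reduced protein sometimes reflects faulty splicing. I would suspect skipping if the target lay within an internal exon, even over the start codon. I would suspect intron retention if it crossed an exon junction, where about 12 consecutive matches can suffice, though the evidence is slight. In either case, the blot and reporter would leave the mechanism open, and I would run RT-PCR from flanking exons to look for shorter and longer products.

This gene, however, is one exon from end to end. That includes the 5′ UTR, so there is no overlooked leader intron. Nothing can be retained or skipped, and a splicing assay on this transcript would tell me nothing.

I will therefore read the blot and reporter in the ordinary way, as support for blocked translation. What remains is specificity, because any oligo can affect other genes. I will compare a non-overlapping morpholino with control injections, attempt rescue with mRNA lacking the binding site, and score the hearts blind.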